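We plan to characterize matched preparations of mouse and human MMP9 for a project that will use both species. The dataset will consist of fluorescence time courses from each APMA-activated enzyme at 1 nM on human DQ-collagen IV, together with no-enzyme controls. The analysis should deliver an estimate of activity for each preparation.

Fluorescence appears when cleavage separates dyes that quench one another, so each trace reflects one enzyme acting on one substrate. On human collagen IV, we anticipate a clear human signal but only background from mouse MMP9, which reportedly gives no detectable digestion at 1 nM even when active. That observation has little documentation, and these traces will check it. Activity estimates will instead come from DQ-gelatin or a quenched peptide that both enzymes cut. We will divide blank-corrected initial slopes by enzyme concentration, using dilutions over which rate and concentration are proportional.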